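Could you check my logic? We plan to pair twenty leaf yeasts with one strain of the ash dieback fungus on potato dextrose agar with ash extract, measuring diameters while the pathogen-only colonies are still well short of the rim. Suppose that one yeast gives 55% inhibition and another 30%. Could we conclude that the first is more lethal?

Running out of agar won't distort your comparison, since the controls will still have room. My concern is that you would be inferring survival from size. Growth already made stays on view after an organism dies, while something held small may recover completely.

Your 55% yeast could merely be pausing the fungus, and your 30% yeast could be killing it, perhaps by lysis after the colony has spread. You might discard your only killer.

Inhibition can't establish lethality, so move an equal-sized plug of pathogen from every plate to fresh medium, avoiding the yeast. After about two weeks, express regrowth, excluding the plug, as a percentage of control regrowth. Zero suggests killing, unless yeast has grown out too. Add a second pathogen strain, because a yeast that kills one may spare another, and a non-antagonistic isolate, which alone can inhibit by 15–30%. Run at least three plates per pairing, and select on both regrowth and inhibition.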